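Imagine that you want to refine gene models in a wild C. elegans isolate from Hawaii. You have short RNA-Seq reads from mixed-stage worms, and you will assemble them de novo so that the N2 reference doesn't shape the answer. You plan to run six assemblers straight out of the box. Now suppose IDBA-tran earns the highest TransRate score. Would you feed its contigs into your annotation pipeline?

Before you say yes, ask RSEM-EVAL for its opinion. In model animals and plants, these two judges hand down nearly opposite rankings on average. TransRate will applaud a lean assembly whose genes are in bits. RSEM-EVAL will applaud a complete one stuffed with duplicates. Choose your judge, and you have mostly chosen your champion.

Now, different labs get different results, and sometimes the judges agree. So score your worm assemblies both ways, with the same reads and the same minimum length, perhaps 200 bases. Does either champion tumble? Then this applies to you.

What does a gene model need? It needs evidence that exons belong together. So run rnaQUAST against the annotated genome and count genes that one contig covers almost completely. Look at false joins while you're there, because neither score keeps them out. Then compare redundancy through duplicated BUSCOs, those conserved genes we expect just once, and TransRate's uncovered bases. Put both scores in your report, and pick your evidence by its full-length recovery and redundancy.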